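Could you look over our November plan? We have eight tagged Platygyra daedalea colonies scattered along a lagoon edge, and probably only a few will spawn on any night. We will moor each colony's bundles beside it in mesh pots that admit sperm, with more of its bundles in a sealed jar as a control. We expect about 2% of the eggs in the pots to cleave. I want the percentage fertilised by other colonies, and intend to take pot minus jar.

Plan to genotype the larvae, because that subtraction cannot give you the number you want. P. daedalea bundles can self-fertilise at low levels in mesh even when sealed controls show nothing. At 2%, every embryo you credit to a neighbour could be selfed. Why the controls miss it is unsettled, but genotypes reveal it whatever the reason.

1. Take tissue from all eight colonies and any gravid colonies nearby. Keep each donor's eggs separate throughout, so that every larva has a known mother. Keep the individual jars too, as they may help.

2. Score pots and jars three and six hours after spawning. In concentrated self sperm, selfing that is barely detectable at the first count can show at the second. A jar that is still blank at six hours does not clear its pot.

3. Isolate embryos at about the four-cell stage, including the late ones, and rear them for at least 36 hours.

4. Genotype larvae and adults. About 650 SNPs after filtering are enough.

5. Assign paternity in CERVUS at 95% confidence and in COLONY. Allow selfing and list each mother among the candidate fathers. Selfed larvae have only maternal alleles and reduced heterozygosity. Sperm-triggered parthenogenesis can look similar, but neither counts as outcrossing.

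6. Multiply total fertilisation in the pots by the fraction of genotyped larvae that are outcrossed. If fertilisation were 2% and a quarter of the larvae had another colony as father, outcrossing would be 0.5%.

7. Give the numbers of larvae and mothers behind the estimate, since it covers only survivors that were sequenced successfully.

Book the rearing space and sequencing before November. If you cannot get them, publish total fertilisation as an upper bound on outcrossing and say that all of it could be selfing.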